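A physiologist naturally assumes that each small spontaneous signal at a synapse comes from one packet of transmitter. In hyperexcitable flies these signals are inflated, probably because packets are released together, and using them as a yardstick undercounts release. A unit that is trustworthy in controls can become a bundle in the experimental group.

**Worked case**

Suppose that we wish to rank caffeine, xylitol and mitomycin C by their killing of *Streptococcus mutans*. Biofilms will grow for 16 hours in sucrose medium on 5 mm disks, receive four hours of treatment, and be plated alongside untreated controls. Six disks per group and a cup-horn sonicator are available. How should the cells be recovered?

Plating also relies on an assumed unit, and bundling lowers any count of units. The colony corresponds to the spontaneous signal, and the cell to the packet. An agent that bundles cells would earn credit for deaths it never caused, which could reorder the ranking.

As it happens, caffeine and xylitol can strengthen established biofilms within four hours, apparently because a stress-induced lectin crosslinks cells to the surrounding glucan. Sonication validated on untreated disks then leaves large aggregates.

Let the most resistant treatment set the routine. Place pilot disks in 750 µl of buffered saline and sonicate ice-cold at full amplitude, ten seconds on and ten off, for 4, 8, 12 or 16 cycles. Choose the shortest run that leaves similarly few aggregates in every group under the microscope, verify that controls lose no viability, and use it for all disks.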